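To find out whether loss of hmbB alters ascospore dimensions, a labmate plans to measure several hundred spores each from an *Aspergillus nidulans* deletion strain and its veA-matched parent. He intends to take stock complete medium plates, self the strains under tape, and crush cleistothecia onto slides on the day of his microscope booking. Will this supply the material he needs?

Self both strains on deep, unsealed plates, with 40–45 mL of complete medium in each 9 cm dish, kept dark at 37 °C. Stock plates, taped or not, give this mutant only barren or small, spore-poor cleistothecia, which could leave his slides nearly empty. With deep agar and a loose lid, a few at the free colony margin reach normal size and hold far more spores. Viability remains low, so he should not describe the measured spores as live. He should pour fresh plates and harvest the large cleistothecia from the perimeter.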